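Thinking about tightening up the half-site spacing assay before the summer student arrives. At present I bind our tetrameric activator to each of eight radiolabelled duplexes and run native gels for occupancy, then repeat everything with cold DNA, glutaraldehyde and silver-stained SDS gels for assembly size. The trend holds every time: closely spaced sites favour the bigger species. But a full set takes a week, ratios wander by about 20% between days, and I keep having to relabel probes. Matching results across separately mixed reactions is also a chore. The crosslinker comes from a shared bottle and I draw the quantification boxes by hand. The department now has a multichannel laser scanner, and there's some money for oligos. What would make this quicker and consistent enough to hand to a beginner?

I'd switch to Cy5 duplexes, which ends the relabelling, and pilot a single SDS gel. Although glutaraldehyde reacts poorly with DNA, a mildly fixed oligomer such as p53 can retain a short duplex in SDS. Scanning Cy5 before staining then shows each assembly's size and whether it carries DNA.

Our activator may differ, so I'll compare fixed, unfixed and probe-only lanes, unheated and run at 4°C. If retention is poor, I'll try an amino-modified probe or keep splitting each reaction between two gels.

- One labelled oligo can serve all eight spacings if I extend it on unlabelled templates sharing a common end.
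- I'll mix 20 µl reactions from a master mix, load 5 µl on a native gel during the pilot and fix the rest, starting with 0.025% glutaraldehyde for 20 minutes in HEPES and quenching with 100 mM Tris.
- The shared bottle is a prime suspect for the drift, so I'll freeze single-use aliquots from an EM-grade ampoule.
- SYPRO Ruby can replace silver, whose narrow linear range distorts ratios.
- A saved box template, one background rule and a reference duplex on every gel should make days comparable.

I'll score each lane as Cy5 in the larger species divided by Cy5 in the tetramer. Retention may be partial and vary with spacing, so I'd drop routine native gels only if the trends agree, keeping them for absolute occupancy.

Before handing over, I'll run the closest and widest spacings on three days against my old results, checking that one protein concentration gives stainable bands without saturating binding. Orange G should go in the loading buffer, since bromophenol blue shows up in the Cy5 channel.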